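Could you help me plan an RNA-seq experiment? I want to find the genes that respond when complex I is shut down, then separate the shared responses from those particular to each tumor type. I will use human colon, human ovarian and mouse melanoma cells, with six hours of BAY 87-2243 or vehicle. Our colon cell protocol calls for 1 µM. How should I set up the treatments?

Most people would give every line 1 µM, but partial blockade could then masquerade as a tumor-specific response. Acute blockade can take about twenty times more of this drug in one line than another, and similar growth inhibition can hide that gap.

Before sequencing, titrate each line while measuring oxygen consumption. Find the lowest dose that abolishes maximal, FCCP-stimulated respiration. However high it looks, judge its specificity by growth: parental cells should slow, while isogenic complex I knockouts should not. If the knockouts slow, change dose or drug. Sequence each line at its own validated dose.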